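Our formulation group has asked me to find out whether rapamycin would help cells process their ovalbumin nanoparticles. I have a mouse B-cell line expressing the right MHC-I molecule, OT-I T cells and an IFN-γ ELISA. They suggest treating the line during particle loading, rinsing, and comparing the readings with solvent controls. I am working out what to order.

I'll order the minimal peptide too, and warn them that readings may go down. With human B-cell lines, rapamycin can weaken even processing-independent peptide responses after rinsing, although autophagy is induced and survival, uptake and MHC-I seem untouched. That evidence is thin and may not transfer to mice, so I'll pilot it.

After titrating both antigens to comparable, submaximal signals, I'll run each under every treatment. My test quantity is ln(treated/solvent) for nanoparticles minus the same for peptide. Processing gets credit only for a difference that fluorescent-particle uptake leaves unexplained.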